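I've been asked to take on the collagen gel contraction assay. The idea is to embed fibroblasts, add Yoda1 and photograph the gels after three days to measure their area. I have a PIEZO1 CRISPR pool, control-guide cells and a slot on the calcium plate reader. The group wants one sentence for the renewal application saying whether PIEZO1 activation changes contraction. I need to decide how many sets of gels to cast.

My usual shortcut would be to show that the pool has no calcium response, then run gels on control cells alone. That asks a reading taken in minutes to vouch for three days of biology. In pooled MDA-MB-468 knockouts, Yoda1 no longer raises calcium acutely, yet its slow vimentin and E-cadherin protein shifts are only partly reversed. That concerns breast cancer cells in low serum, and late effects often do vanish with PIEZO1. With labs getting different answers, I have to find out for my fibroblasts.

So gel area itself must be measured in both populations. I'll run each with vehicle and with Yoda1, in parallel at the same dose, and calculate the drug's effect on day three. Only the amount by which knockout shrinks that effect goes into the application as PIEZO1-dependent.

If some effect survives, I'll leave its source open, as the pool could still carry functional alleles. Before writing "off-target", I'd try validated null clones and see whether their gels respond too. I'm casting four sets.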